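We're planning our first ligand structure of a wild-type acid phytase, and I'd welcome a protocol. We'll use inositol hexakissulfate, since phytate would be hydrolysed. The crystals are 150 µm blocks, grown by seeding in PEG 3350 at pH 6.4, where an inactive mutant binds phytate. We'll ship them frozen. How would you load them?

You're changing the molecule while your conditions come from the original. Two candidates seldom peak in the same place, and keeping everything equal handicaps one. In mice, a protein vaccine given into muscle to match an mRNA vaccine can look inert, although it works when injected abdominally.

Your equivalent of the injection route is pH. The sulfated mimic can lose about two orders of magnitude in potency from pH 3.0 to 5.5, so at 6.4 you could wrongly decide that your crystals can't be soaked.

That figure comes from one phytase, so measure your own IC50 from pH 6.4 downwards, at fixed substrate. Soak where inhibition is strongest and diffraction holds, using concentrated buffer and ligand near its solubility limit. For pH 3.0, try 10–25 minutes in 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor. Before freezing, increase PEG to 22% and glycerol to 30%, and change nothing else.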